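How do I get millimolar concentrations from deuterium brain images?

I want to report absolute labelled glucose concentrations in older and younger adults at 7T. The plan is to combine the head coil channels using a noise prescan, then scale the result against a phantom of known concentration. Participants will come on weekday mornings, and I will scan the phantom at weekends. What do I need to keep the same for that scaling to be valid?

Alongside the usual loading and relaxation corrections, your scaling assumes similar noise covariance in phantom and participant. An easily missed influence is the room lighting, which can add deuterium receive noise. Switching off its main breaker reduces this, while ordinary switch-off probably leaves some. Use the breaker for participants and their prescans, and as a precaution on your phantom weekends.

Facilities should first approve it and confirm that you retain oxygen monitoring, emergency lights, ventilation and the intercom. Then warn the person, close the RF door, cut the circuit and check that you can still monitor them. Restore it when acquisition ends, before they get up.

Is this guaranteed to work? No. The noise reduction is known from one 7T room and head coil, and better concentration estimates are not an established result. To test your room, record phantom noise without transmitting, keeping the door shut, normal equipment on, and gain and bandwidth fixed. Cycle three times through lights on, switch off and breaker off, comparing every channel's spectrum and standard deviation. If interference survives all three states, examine other equipment and the shielding. Stay with the breaker unless the switch matches it with no interference.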